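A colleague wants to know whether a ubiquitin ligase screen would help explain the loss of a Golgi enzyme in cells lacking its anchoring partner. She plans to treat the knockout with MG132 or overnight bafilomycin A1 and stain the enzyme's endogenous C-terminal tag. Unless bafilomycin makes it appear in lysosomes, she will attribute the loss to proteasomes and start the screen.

The weak point is treating absent lysosomal staining as evidence for proteasomes. A poorly anchored enzyme can show up in the Golgi after lengthy bafilomycin exposure. How often is unclear, since the evidence amounts to GNPTαβ images, judged by eye, from one LYSET-knockout line. Still, her rule could launch a screen of the wrong pathway.

She should first blot untreated wild-type and knockout cells, exposing long enough to catch small tagged bands. These would probably be digestion products, but would not distinguish the routes. The key addition is to isolate lysosomes and probe them for enzyme and fragments.

Lysosomes may digest the evidence, so she also needs a parallel 24-hour treatment with E64d, leupeptin and pepstatin A for isolation and staining. All staining conditions need Golgi and lysosomal markers, with wild-type and enzyme-null controls.

Lysosomal staining under these inhibitors, or extra material in knockout lysosomes from either arm, should send her after lysosomal delivery. If she finds neither, she should hold the screen until she has positive evidence of proteasomal loss.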